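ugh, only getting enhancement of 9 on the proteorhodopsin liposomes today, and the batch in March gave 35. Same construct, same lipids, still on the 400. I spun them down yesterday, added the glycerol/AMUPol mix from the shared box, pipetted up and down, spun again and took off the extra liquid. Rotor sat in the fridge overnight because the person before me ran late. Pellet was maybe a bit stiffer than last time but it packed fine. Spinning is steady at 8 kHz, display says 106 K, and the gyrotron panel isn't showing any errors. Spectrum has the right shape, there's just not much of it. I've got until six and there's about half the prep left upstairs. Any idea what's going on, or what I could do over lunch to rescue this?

My best bet is that too little AMUPol reached the membranes. A stiff pellet mixes poorly, so much of the radical may have left with the supernatant. That is fixable by six.

Before unpacking, compare the glycerol and protein enhancements and measure the proton buildup time. These help separate three causes:

1. The mixing was incomplete. Strongly enhanced glycerol with weakly enhanced protein points here, although water left in the pellet can dilute the mix and lower both. Thorough resuspension fixes either.
2. The shared mix was wrong or degraded. Expect low enhancement throughout and slower buildup than in March, and use fresh stock. A night in the fridge is usually harmless unless your buffer contains a reductant such as DTT, TCEP or ascorbate, which you should wash out.
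3. Too little microwave power is reaching the sample, which can happen without an error. Run the facility's proline standard over lunch, and call the manager if that is low too.

Meanwhile, take half of what is upstairs, pellet it hard and remove all the liquid you can. Make fresh 20 mM AMUPol in your March solvent, typically 60:30:10 deuterated glycerol, D2O and H2O by volume. Add about one pellet volume, giving roughly 10 mM overall, and stir with a sealed tip until no lumps remain. Leave it cold for 30 to 60 minutes, stirring occasionally. If your protein tolerates them, three freeze and thaw cycles help the radical get inside the vesicles.

Spin hard, since liposomes pellet reluctantly in glycerol, and save the supernatant. Pack and freeze straight away, aiming to be in the probe by three, then compare microwaves on and off with the March settings.

If time gets tight, unpack the current rotor, stir in a few microliters of the fresh stock and repack without removing liquid. Even an enhancement of 20 would cut your acquisition time about fivefold compared with 9.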